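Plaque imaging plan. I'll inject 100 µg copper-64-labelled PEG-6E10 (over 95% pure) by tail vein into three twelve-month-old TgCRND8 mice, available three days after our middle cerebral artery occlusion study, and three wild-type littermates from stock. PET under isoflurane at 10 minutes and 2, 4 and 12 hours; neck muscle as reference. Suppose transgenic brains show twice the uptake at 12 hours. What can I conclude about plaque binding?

I start with what a transgenic versus wild-type comparison assumes: that tracer reaches both brains similarly, so that extra retention reflects the target. That works best for small molecules that cross the blood-brain barrier and wash out quickly. A PEGylated antibody does neither. Only roughly 0.1% of the plasma concentration of an antibody is found in intact brain, while blood occupies a few percent of brain volume and will still be radioactive at 12 hours. The signal is therefore very sensitive to barrier integrity.

Could amyloid itself make the vessels leaky? At twelve months, TgCRND8 mice have vascular amyloid, so it could contribute, although I'd expect patchy, modest leakage that would struggle to double the total signal.

The animals' history worries me much more. As I read it, the transgenics come from the occlusion study and the littermates come unoperated from stock. Three days after middle cerebral artery occlusion, the barrier is wide open to IgG in and around the infarct. If a fifth of the brain reached six times the normal signal, the whole-brain average would double, and that is plausible for an antibody accumulating in injured tissue with no plaque binding at all. Neck muscle can't correct for this, and may itself be inflamed if the surgery went through the neck. Accumulation over time wouldn't settle it either, because leaked antibody also builds up.

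So I couldn't conclude anything about plaque binding from the twofold difference. Genotype is confounded with stroke, and the likeliest cause is leakage, concentrated in the occluded hemisphere. The opposite hemisphere would offer a hint, but isn't a clean control. I would use unoperated transgenics and matched littermates, add a similarly PEGylated and labelled isotype control in transgenics, and check perfused sections by autoradiography against plaque staining. If these mice were actually unoperated spares, the stroke objection disappears, but I would still want those specificity checks.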